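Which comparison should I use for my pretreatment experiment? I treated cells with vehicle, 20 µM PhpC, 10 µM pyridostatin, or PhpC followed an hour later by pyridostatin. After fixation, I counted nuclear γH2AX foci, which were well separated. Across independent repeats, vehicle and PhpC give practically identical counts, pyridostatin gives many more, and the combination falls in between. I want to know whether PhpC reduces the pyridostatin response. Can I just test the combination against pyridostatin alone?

You can, because those two groups start from the same level.

That comparison becomes misleading when PhpC moves the baseline. This can happen with azMultiTASQ foci in pre-extracted, fixed cells, where the destabilizer alone may push counts up and mask a weaker response to the stabilizer. In that case, each response must be expressed relative to its own control.

Your readout is γH2AX, which PhpC alone is not expected to change, and your controls agree. Dividing both treated groups by practically the same number would leave their ratio as it is.

So go ahead as planned. Average the foci per nucleus for each condition within each repeat, then run a paired test on the log-transformed means for the combination and pyridostatin alone. Give the fold difference and its confidence interval, and plot all four groups so that readers can see the matching controls. A reliable decrease means that PhpC dampened the damage signal induced by pyridostatin, as expected if G-quadruplex folding contributes to it. The counts need not return all the way to vehicle levels.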